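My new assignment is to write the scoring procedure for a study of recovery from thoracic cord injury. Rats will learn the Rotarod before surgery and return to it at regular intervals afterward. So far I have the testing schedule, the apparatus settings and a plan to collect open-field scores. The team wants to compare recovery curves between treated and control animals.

Ordinarily I would assign 0 s to any rat that doesn't stay on, but that treats an unwilling animal as an incapable one. Good training is no protection, and as many as half may make no effort after injury. If 40% opt out regardless of ability, the group gap shrinks by 40% and the scatter can grow sharply. Deleting all zeros would flatter recovery by removing the worst-affected rats.

I therefore need participation recorded as its own variable, under rules settled before testing. Even a paraplegic rat should clutch the rod with its forepaws and fight to remain there. A blinded tester will note this before writing down the time. Effort followed by immediate collapse scores zero. A rat that jumps, lets go passively or never grasps gets checked for pain, illness and cage-lid grip, then rested and placed up to twice more. Continued refusal leaves the time empty.

Session means will use attempts only, and sessions with none will be missing. I'll list refusals by group and week and rerun the curves with them set to zero, since unwillingness could track impairment. The grasp rule rests on reasoning alone, so I want a second blinded rater on the videos. Open-field scoring stays primary unless a pilot shows good participation.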